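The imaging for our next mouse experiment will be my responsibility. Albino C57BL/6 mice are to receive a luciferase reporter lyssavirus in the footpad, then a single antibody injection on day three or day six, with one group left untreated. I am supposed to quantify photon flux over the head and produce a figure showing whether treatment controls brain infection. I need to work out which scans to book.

Above all, I must follow the treated mice to about day 100, however dark their heads look at first. With some lyssaviruses, normal mice can scan clear and outlive controls while virus goes on replicating at the injection site. The brain can light up two to three weeks after the dose, and a rabies strain is known to cause occasional deaths five to ten weeks into infection. The picture is not the same in every lab, so our combination needs its own test.

That means measuring footpad and spine as well as brain. I will use fixed regions and consistent settings, with uninfected mice defining background. Scans will start on day three and run three times a week for a fortnight, then weekly until all three regions have been negative on two or more consecutive visits. Weights and clinical checks carry on afterwards.

My figure will show individual traces, split by dosing day, alongside survival when the last control dies and at the finish. I expect day-three dosing to win. If it loses, I will want a bigger repeat before trusting that.

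I will also freeze brains from sick controls as a yardstick for quantitative RT-PCR. A mouse that fades late with a similar load counts as delayed disease, whereas trace RNA can turn up in perfectly well animals. If none fades, I can describe that regimen as durably protective over 100 days.

The camera misses low burdens, so the word "cleared" must wait for RT-PCR on survivors' brains after euthanasia. RNA can linger for months, and finding it would not show that live virus remains or that relapse was coming. I will also leave "by neutralization alone" out of the legend unless we add treated mice without adaptive immunity and an Fc-disabled antibody of equal neutralizing potency.

I am booking six scans for the first fortnight and holding a weekly slot through day 100.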